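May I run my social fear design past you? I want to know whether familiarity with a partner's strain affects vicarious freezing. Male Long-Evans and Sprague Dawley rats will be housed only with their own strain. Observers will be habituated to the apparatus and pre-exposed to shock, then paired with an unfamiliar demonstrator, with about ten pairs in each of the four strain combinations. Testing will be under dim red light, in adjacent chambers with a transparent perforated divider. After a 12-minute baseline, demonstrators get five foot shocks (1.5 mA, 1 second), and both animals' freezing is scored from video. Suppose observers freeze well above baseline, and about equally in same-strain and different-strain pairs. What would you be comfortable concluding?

I'd be comfortable concluding that shock-experienced male rats of these strains freeze when a stranger is shocked, and that they don't need prior familiarity with its strain to do so. I'd also say that there is no sign of a large same-strain advantage.

My first thought is the red light, since rats see poorly under it, and albino Sprague Dawleys have weak vision anyway. Could they simply be missing who is next door? For that to explain the result, strain recognition would have to depend mainly on sight. But rats get social identity largely from odour, and yours have a perforated divider and twelve minutes to sample each other before the first shock. Calls pass through as well. Their main social cues are available, so the lighting wouldn't change my reading.

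Then I think about how the groups are built, and I like it. Every demonstrator is a stranger, so knowing the individual isn't mixed up with knowing the strain. Having all four combinations also lets you separate a familiarity effect from one strain freezing more or reacting more loudly to shock.

The comparison you want is the interaction between observer strain and demonstrator strain, using the rise in freezing over baseline. With about twenty same-strain and twenty different-strain pairs, you could detect a large difference but might miss a modest one, so give its confidence interval. I'd write that vicarious freezing was robust with both familiar and unfamiliar strains.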